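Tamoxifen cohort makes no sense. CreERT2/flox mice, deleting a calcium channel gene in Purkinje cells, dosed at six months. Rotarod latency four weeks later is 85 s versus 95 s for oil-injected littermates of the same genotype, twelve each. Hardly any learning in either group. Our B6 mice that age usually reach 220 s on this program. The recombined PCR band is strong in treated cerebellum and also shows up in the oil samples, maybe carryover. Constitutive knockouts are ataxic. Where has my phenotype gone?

Your phenotype is probably there in both groups. At 85 and 95 s with little learning, against your usual 220 s, the oil mice look impaired too, and their recombined band may well be real. My best bet is tamoxifen-independent CreERT2 activity, which has had six months to accumulate deletions in Purkinje cells.

The next possibility is tamoxifen exposure of the controls. If littermates shared cages, they could have picked it up from leaked oil, faeces or grooming, and shared syringes would do it too. Otherwise, the floxed allele may be hypomorphic, the Cre line may impair performance, or the strain background, body weight or rod setup may explain the low baseline.

The quickest test is PCR on cerebellum from age-matched CreERT2/flox mice that have never been near tamoxifen, alongside Cre-negative flox tissue and a water blank, using clean tools and fresh reagents. A band only in the Cre-positive mice means leak. If they're clean but freshly prepared oil samples remain positive, suspect exposure. Bands in the negatives indicate contamination. Test tail or ear DNA as well, because recombination there suggests germline deletion or ectopic Cre activity.

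Endpoint PCR can detect a small amount of recombination, so follow up on sections with a validated antibody or an in situ probe for the floxed exon, counting affected Purkinje cells in both groups. Also run Cre-negative flox littermates, Cre-only mice and a few B6 on the rod together, blind and with weights recorded. Normal performance in those would pin the deficit on recombination.

If it's leak, dose at six to eight weeks after a baseline rotarod, or move to a tighter driver or AAV-Cre in adult flox mice. If it's exposure, house treatments separately. Either way, include tamoxifen-treated Cre-negative littermates. Should the oil mice prove largely intact, confirm protein loss in the treated group and retest at eight to twelve weeks with a balance beam, since adult Purkinje-only deletion can be milder than a constitutive knockout.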